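How could a defective enzyme look active despite good controls? I've been reading about TTLL11, which adds glutamate chains to tubulin. It also modifies an unidentified protein that runs between the tubulin bands, even when mutations weaken its grip on microtubules. Anyone measuring that whole region credits tubulin with the signal. What I take from this is that an expected band can shelter an unexpected occupant.

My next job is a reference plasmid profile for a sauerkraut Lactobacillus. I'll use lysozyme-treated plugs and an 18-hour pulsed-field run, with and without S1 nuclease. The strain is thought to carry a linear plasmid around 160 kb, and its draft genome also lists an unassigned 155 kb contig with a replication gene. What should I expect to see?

The linear plasmid is my tubulin, and that contig could be the extra occupant. If it's a separate circle, it may stay in the well until S1 sends it to almost the same spot. I could get one matching band per lane with either one plasmid or two, and wrongly settle for one.

I'll record that pattern as a minimum count, even if S1 brightens the band. Then I'll blot both lanes, wells attached, using a probe unique to each candidate. A retained circle should switch from well to band. As circles sometimes band untreated, I'll also cut each candidate once, a long way from its supposed ends, expecting one full-length piece if it's circular and two shorter pieces if it's linear.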